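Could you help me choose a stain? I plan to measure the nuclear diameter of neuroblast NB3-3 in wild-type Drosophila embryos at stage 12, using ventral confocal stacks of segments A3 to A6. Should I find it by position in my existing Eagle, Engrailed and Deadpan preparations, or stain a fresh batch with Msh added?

You would be naming a cell from a shared marker and a map. That goes wrong when a region holds a marked cell that the map omits, because the stranger inherits a listed name. It happens in the stage 12 thorax, which has five Eagle-positive neuroblasts per hemisegment. The extra one, provisionally NB3-4, is Msh-positive and sits where NB3-3 is expected, while NB3-3 is its Msh-negative lateral neighbour.

Your segments, however, are abdominal, and wild-type hemisegments there have only the classical four, counting the NB6-4 glioblast. Use your existing preparations. Set aside the two posterior, Engrailed-positive cells, recognise NB2-4 as the anterolateral member of the remaining pair, and measure the other as NB3-3.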